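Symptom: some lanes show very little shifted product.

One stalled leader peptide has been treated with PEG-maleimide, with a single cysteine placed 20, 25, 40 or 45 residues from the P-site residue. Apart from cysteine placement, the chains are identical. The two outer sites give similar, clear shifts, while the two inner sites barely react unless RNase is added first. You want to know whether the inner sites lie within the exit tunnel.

Exposed cysteines label up to a limit that varies from one peptide construct to another. That matters when you compare different variants, because an extended variant with a low limit can pass for a compact one.

Your lanes all come from the same peptide, and its outer sites agree, so no such mismatch arises. Read the weaker labelling as burial in the ordinary way. Quantify shifted/(shifted + unshifted) above background, and report positions 20 and 25 as protected within the tunnel, as their recovery with RNase supports. Nothing needs fixing.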